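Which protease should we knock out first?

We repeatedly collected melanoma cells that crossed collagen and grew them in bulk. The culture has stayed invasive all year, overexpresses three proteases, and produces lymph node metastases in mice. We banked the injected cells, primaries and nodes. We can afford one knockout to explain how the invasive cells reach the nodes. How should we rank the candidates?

Check who reached the nodes before ranking anything. Bulk-selected cultures can remain invasive while carrying many parental-like cells. Your proteases could come from one population and virtually all your metastases from another. Use DNA content and copy-number profiles to find an inherited distinction, then compare the selected population's proportion in the banked inoculum with its proportion among human tumor cells in every primary and node. Back this up with a second marker. If parental-like cells fill the nodes, these metastases don't justify any candidate. Test purified, demonstrably invasive cells separately first.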